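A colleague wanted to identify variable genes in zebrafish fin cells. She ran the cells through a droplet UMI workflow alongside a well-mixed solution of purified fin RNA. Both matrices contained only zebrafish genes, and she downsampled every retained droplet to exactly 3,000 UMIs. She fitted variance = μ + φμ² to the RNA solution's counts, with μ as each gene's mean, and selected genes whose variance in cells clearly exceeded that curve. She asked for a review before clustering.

The fit is a reasonable baseline. Such curves become too high when φ picks up something other than the genes' sampling noise. That can happen with ERCC spike-ins, which may be noisier than endogenous transcripts, with real cells, whose biology enters the fit, or with raw counts from droplets of unequal depth.

Her calibration data have none of these features. She fitted endogenous genes from a uniform solution, and every droplet has the same total, N. The depth contribution to φ, var(N)/mean(N)², is therefore zero. Her fit is free to settle near φ = 0 if the noise is Poisson.

She should keep the curve, rank genes by observed over predicted variance, and proceed to clustering. Control behaviour is not consistent across labs, so she should make the usual check that her control genes scatter evenly around the fit, especially the abundant ones. Purified RNA cannot reveal differences in cell lysis, so her report should describe the selected genes as exceeding control noise, without claiming that all the excess is biological.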